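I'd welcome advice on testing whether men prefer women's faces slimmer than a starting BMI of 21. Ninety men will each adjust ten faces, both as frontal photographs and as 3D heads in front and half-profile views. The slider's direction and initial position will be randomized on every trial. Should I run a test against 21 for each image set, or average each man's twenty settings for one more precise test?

Most people would worry about anchoring on the slider's initial position, but your randomization takes care of that.

I'd look harder at treating two ways of measuring as repeats of one measurement. Each way can give a steady answer of its own, and an average across them acquires a shrinking error bar as participants accumulate, however far apart they lie. In brain imaging under ketamine, one noise-removal procedure makes connections look mostly stronger and another mostly weaker, possibly through leftover artefacts. A blend would conceal the disagreement.

Your image sets are the two procedures. If only the photographs invite slimming, the combined mean could still fall below 21, and you would claim a general preference that half your stimuli don't show.

That happens with young men's faces. Women slim photographs from BMI 22 but set two-view 3D heads about 1.4 units heavier, around the starting weight, with little difference between rater groups. The gap is unexplained, so for women's faces it is only a suspicion, and you shouldn't borrow the number.

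Run the separate tests. Present the formats in randomized blocks, calculate each man's 3D mean minus his photograph mean, and report the average difference with its interval. Claim a preference for slimming across formats only if both support it.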